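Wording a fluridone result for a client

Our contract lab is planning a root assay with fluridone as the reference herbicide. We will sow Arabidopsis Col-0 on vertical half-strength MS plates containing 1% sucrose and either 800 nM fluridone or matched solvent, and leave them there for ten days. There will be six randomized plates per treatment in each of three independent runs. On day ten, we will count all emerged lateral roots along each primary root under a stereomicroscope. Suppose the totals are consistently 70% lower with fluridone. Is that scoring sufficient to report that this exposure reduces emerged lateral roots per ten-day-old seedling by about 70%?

The recorded quantity is the number of emerged lateral roots on each seedling at day ten, and the proposed claim names that same quantity. There is consequently little inference to go wrong, provided the count and the comparison are fair.

The obvious objection is that fluridone blocks carotenoid synthesis, so treated seedlings may be bleached and small, with shorter primary roots. A lower total could combine less root length, fewer initiation events and slower emergence. That would matter for a claim about branching density or a specific effect on lateral root development. It does not undermine this statement, because each route still leaves fewer emerged laterals per seedling. Measuring root length or staging primordia would explain the reduction without changing its truth.

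Exposure from sowing could also alter germination timing, but that is part of the treatment's effect when age is counted from sowing in both groups. Sucrose may influence the size of the response, yet it is present in both media and belongs to the stated conditions. Neither introduces a competing cause.

Scoring error is similarly unpersuasive. Emerged laterals are readily seen under a stereomicroscope, and roots are already pale, so bleaching should not hide them. An occasional missed stub could not plausibly produce a consistent 70% deficit. Matched solvent accounts for the vehicle, randomization addresses plate position, and although seedlings on a plate share an environment, eighteen plates per treatment across three independent runs provide ample real replication.

Yes, the scoring is sufficient, and I am confident it supports the wording. Report that, under these assay conditions, continuous exposure to 800 nM fluridone from sowing reduced emerged lateral roots per ten-day-old Col-0 seedling by about 70% relative to solvent controls.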